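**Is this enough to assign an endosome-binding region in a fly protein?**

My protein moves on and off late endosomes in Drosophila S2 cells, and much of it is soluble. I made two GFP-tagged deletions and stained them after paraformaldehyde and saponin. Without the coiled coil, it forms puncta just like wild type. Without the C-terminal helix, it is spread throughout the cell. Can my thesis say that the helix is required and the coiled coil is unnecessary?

**Best answer**

Neither claim is safe until you quantify living cells. Your coiled-coil deletion could be almost entirely soluble, with the puncta representing a small residue exposed when the rest washed out. Your helix deletion could bind endosomes in life and let go during fixation or saponin treatment. Getting one diffuse mutant therefore doesn't show that the assay catches every defect, or even orders the mutants correctly.

Here is how to settle it.

1. Coexpress each construct with a little mCherry-Rab7 to identify late endosomes. Keep the GFP fusions at matching levels, near that of the native protein, and include GFP alone.
2. Image live by confocal microscopy at about 25°C, as suits S2 cells. The dim cytosol must be measurable and the puncta unsaturated, because both go into the total.
3. Build the endosome mask using only mCherry. Try the image mean plus five standard deviations as a cutoff, and use the mean GFP intensity to find cell boundaries. Check by eye, refine, and treat all samples identically.
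4. Subtract background and compute percent targeted = 100 × summed GFP within the mask / summed GFP over the whole cell.
5. Do this for roughly 20–30 cells per construct from separate transfections. Judge each deletion against wild type, which may score fairly low itself, and against GFP alone, which gives the contribution of overlapping cytosol.

Experience with these artifacts is mixed and may not carry over to your fly protein, so put the same constructs through your staining protocol and compare. Also test rescue after depleting the native protein, since weak targeting can leave some activity. A crude membrane pellet cannot establish endosomal binding.

If the thesis is due first, describe both fixed patterns and state that each region's contribution to efficient targeting remains unresolved.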